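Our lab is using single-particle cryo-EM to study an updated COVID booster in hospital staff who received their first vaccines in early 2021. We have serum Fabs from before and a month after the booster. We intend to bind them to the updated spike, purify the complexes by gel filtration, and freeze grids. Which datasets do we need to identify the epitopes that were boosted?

Collect at least four per donor: both bleeds on updated spike and, separately, both on ancestral spike. The booster can recall antibodies primed in 2021 whose Fabs grip the updated protein too weakly to survive gel filtration. Higher resolution cannot recover a Fab that has left, but ancestral spike may retain it.

Keep handling times equal, compare bleeds within each spike, and combine the sites that appear or increase on either. The ancestral baseline separates boosting from existing immunity. How often this adds sites is unknown, so try several donors first.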